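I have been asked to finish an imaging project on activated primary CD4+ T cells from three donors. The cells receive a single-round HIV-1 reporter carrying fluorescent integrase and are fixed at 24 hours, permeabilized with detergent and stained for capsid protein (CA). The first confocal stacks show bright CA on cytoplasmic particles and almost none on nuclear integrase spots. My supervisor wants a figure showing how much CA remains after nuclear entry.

I cannot call this uncoating yet. CPSF6 coats nuclear capsids and blocks antibodies, and my bright cytoplasmic particles never faced that obstacle. In HeLa-derived cells, either PF74, which displaces CPSF6, or methanol would do. My T cells need both.

So I need fresh samples. At 22 hours I will add 15 µM PF74 or DMSO for 2 hours at 37°C. I will attach the cells to coated glass with the drug present, fix in 4% formaldehyde for 15 minutes, wash, extract in ice-cold methanol for 10 minutes, wash, block and stain. My pilot will compare neither treatment, each alone and both, confirm that the marker survives, and find the shortest effective pulse.

Labs disagree about whether PF74 makes nuclear spots vanish, so I will compare counts per nucleus with DMSO. I will segment on integrase in 3D and divide CA intensity by the average for glass-bound virions in the identically stained DMSO sample.

PF74 can also open capsids, expose viral DNA and move complexes out of speckles. Any claim about integrity, DNA exposure or position must come from my drug-free cells.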